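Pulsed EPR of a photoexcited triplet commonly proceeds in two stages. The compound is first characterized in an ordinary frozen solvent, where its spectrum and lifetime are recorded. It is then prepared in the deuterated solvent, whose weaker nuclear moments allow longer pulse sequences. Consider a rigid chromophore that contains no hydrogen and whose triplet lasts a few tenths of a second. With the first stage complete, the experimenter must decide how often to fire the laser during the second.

Measure the lifetime again in the deuterated glass, leaving time for a slower decay than before. Copying the earlier value is unsafe because the surroundings help to deactivate the triplet, even when the chromophore has no hydrogen. The rates combine as 1/τ = k_intrinsic + k_matrix, and solvent deuteration can reduce the second term by something like 1 s⁻¹. This is negligible against a total of 100 s⁻¹ but substantial against a total of a few per second.

To set up the measurement, first check that the known decay is in this slow range. Little change is expected where rapid intrinsic decay or thermally activated return to the excited singlet dominates. For a slow, rigid, hydrogen-free system, adopt a working lifetime of 1.3 to 1.4 times the protonated value. Choose the fraction r of triplets that may remain at the next flash, and keep the repetition rate comfortably within

f ≤ 1/[τ ln(1/r)].

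For 1% survival, flashes must be about 4.6 lifetimes apart.

Follow the echo as a function of delay after excitation for at least five working lifetimes, with the flashes spaced further apart than the longest delay. Fit the initial loss of polarization separately from the later decay of the thermalized, absorptive signal. The later component yields the lifetime only when spin–lattice relaxation is much faster than triplet decay. Use it to set the final rate, and verify that halving this rate alters neither the signal per shot nor the fitted lifetime.

Always quote the matrix and its isotopic composition, and match both in comparisons with phosphorescence. An increase of about a third is a narrowly supported planning figure, and the proposed cause, energy transfer to solvent C–H vibrations, is unproven. To separate an isotope effect from differences in oxygen or glass quality, prepare both samples identically and evaluate Δk = 1/τ_H − 1/τ_D.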